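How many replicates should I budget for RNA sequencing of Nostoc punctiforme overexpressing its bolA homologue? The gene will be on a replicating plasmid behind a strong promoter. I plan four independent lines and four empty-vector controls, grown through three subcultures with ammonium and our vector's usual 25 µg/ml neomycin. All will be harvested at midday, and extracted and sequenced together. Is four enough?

Best answer: Batch effects are the usual objection, but processing everything together deals with them. Before counting lines, notice that you are overproducing a shape regulator under selection chosen for a plasmid with no insert. An antibiotic probably acts as an unintended expression control in such strains: more drug favours more copies, and so more protein, sometimes beyond what cells survive.

If your neomycin does that to BolA, all four lines could be dying by harvest. They might agree beautifully, and you would report a lysis response as BolA's regulatory targets. Extra replicates would not help.

Treat this as something to check in Nostoc. In wild-type Fremyella diplosiphon, a BolA overexpressor sustains about 3.5 µg/ml kanamycin while the empty-vector strain tolerates 50, so allow for needing a tenth of your dose or less. Run twofold dilutions from 25 to about 0.8 µg/ml, including plasmid-free cells. Continue beyond your three subcultures, as the opening passage can mislead by about fourfold in Fremyella. Spin down a sample at every transfer, and reject doses that release blue or pink pigment. Four lines per group is a reasonable start once both groups grow at one dose with no lysis, the plasmid retained and overexpression confirmed.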